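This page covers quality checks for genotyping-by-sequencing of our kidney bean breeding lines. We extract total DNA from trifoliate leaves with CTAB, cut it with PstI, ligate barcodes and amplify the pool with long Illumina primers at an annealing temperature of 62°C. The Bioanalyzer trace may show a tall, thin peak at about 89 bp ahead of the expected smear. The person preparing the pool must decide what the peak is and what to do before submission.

1. Record the peak as a probable off-target product of mitochondrial DNA. It resembles primer dimer and is too short to be a complete library molecule, but a product primed directly on plant DNA needs no ligated adapters. Total leaf extracts supply many mitochondrial genome copies. Amplified adapter dimer would be expected nearer 125 to 130 bp.

2. Verify the assignment by processing purified mitochondrial, chloroplast and nuclear DNA beside total DNA, lambda DNA and water. Expect the peak from mitochondrial and total DNA alone. If lambda or water produces it, investigate the reagents. Chloroplasts get their own tube because abundance does not prove responsibility.

3. Remove as much of the unwanted template as possible while nuclei are intact. Grind young leaves frozen and resuspend them in 100 mM Tris-HCl (pH 8) containing 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. The detergent dissolves organelle membranes. Collect nuclei at 200 g for 10 minutes, discard the supernatant with its freed DNA, and begin extraction from the pellet.

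4. Digest and ligate as before, then amplify in two steps using primers long enough to anneal at 72°C. Start at 95°C for 2 minutes. Run roughly 24 cycles of 95°C for 20 seconds and 72°C for 20 seconds, and end at 72°C for 5 minutes. Imperfect primer pairing is less stable at this temperature. Settle on a cycle count that provides enough material without favoring small fragments.

5. Inspect an aliquot now. The peak should be smaller or gone, and the smear should survive. Cutting a gel first would hide a product that was still competing for PCR reagents.

6. Excise about 200 to 500 bp from the pooled library to clear residual short DNA, and submit it.

Steps 3 and 4 provide the suppression, although their separate effects have not been measured. Mispriming remains the likely explanation rather than one confirmed by sequencing. Support is limited to common bean and this library design, so repeat step 2 for other crops or primers.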